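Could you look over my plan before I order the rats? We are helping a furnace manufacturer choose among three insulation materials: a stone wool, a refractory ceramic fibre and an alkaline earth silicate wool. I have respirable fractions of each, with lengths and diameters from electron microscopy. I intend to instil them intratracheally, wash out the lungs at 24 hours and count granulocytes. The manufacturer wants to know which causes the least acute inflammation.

Order extra rats for every group, and keep their lungs unwashed for histology at the same dose and hour. Long mineral fibres can badly inflame tissue yet yield modest counts, possibly because congested regions release few cells. On counts alone, you could recommend the worst material.

Include vehicle, short-fibre and long-fibre controls, and use your dimensions to report fibre numbers alongside mass. In the lavage rats, record fluid recovery and multiply total cells by the granulocyte fraction. In the others, instil 10% formalin and stain 4 μm sections of every lobe with haematoxylin and eosin, since lesions are patchy. Score coded slides for infiltrates, early granulomas and interstitial thickening on a scale agreed beforehand.

Give the manufacturer an order where both readouts agree. A material with severe lesions and modest counts stays tied or unresolved, and only one that is low on both counts as weakly inflammatory. Evidence for this bias is thin, so check your long-fibre control: if only its tissue responds, distrust the lavage order. Explain also that acute results cannot establish long-term safety.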